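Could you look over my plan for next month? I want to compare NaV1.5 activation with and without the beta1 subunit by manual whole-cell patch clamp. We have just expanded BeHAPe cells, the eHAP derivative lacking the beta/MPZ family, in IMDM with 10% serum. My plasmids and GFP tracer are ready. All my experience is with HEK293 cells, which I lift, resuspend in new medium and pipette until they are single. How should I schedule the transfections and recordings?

Every whole-cell recording depends on a gigaohm seal, and BeHAPe cells respond to fresh medium and shear by forming membrane blebs that can prevent one. Your HEK293 routine supplies both triggers. Adding beta1 will not cure the blebbing, which probably comes from an off-target mutation, so prepare both groups as follows.

1. Start conditioned medium now. Grow the cells to confluence in your IMDM with 10% serum, culture them for another week, filter the medium at 0.22 µm and store it at 4°C.
2. Sort the larger diploid cells by forward and side scatter. Avoid Hoechst, which is toxic to them.
3. Reverse-transfect with your GFP tracer, expecting roughly 30% green cells.
4. After 24 hours, lift with Versene, then wash and resuspend in conditioned medium.
5. Pass the suspension straight through a 10 µm nylon mesh, and pipette gently and sparingly afterward. Pores about one cell wide replace most trituration, whereas a 40 µm strainer passes clusters.
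6. Plate sparsely in conditioned medium on several 35 mm tissue-culture plastic dishes, trying a few dilutions.
7. Record 12–16 hours later, or up to 24, within 36–48 hours of transfection.
8. Put one dish at a time into bath solution and finish within about 30 minutes, even if that means one cell per dish.
9. Patch smooth cells of similar brightness with 1.5–2 MΩ pipettes. Accept 5–10 pF capacitance, 1–12 nA currents, access resistance below 6 MΩ and compensation above 90%. Because you are selecting on expression, do not read current density as trafficking.

Expect only partial relief. The evidence is qualitative and from one laboratory, with conditioned medium and low shear best supported. Run a pilot day to learn your yield, and if many cells bleb, check the medium, pipetting and time in bath first.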